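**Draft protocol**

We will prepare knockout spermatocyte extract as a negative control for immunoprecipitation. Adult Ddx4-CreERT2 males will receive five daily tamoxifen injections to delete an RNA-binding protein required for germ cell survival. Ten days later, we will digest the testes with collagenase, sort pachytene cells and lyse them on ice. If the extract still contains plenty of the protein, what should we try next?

**Comments**

Nothing is observed between induction and harvest. With such a gap, a weak result could mean that the response is still building, or that turnover has already removed it. Dog stem cell cultures illustrate the second possibility: blood progenitors appear around day seven and can vanish two days later, although other cells keep accumulating.

Our transient population would be the deficient spermatocytes. If they die while deficient precursors stall, the sorter collects mainly cells that escaped deletion. Waiting longer would spend more mice on equally contaminated extract.

Look earlier first. The protein can disappear within days without division, and negative cells may be commonest just before the population collapses.

1. Section testes on days 0, 2, 4, 6 and 8 after the final dose, with tamoxifen-treated controls.
2. Record pachytene cells per tubule and the fraction lacking protein. If both decline while zygotene cells stay negative, suspect death or upstream arrest.
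3. Extend the series only if counts hold and depletion keeps improving.
4. Otherwise, sort on the earliest day with adequate depletion and near-normal counts, checking each mouse before pooling.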